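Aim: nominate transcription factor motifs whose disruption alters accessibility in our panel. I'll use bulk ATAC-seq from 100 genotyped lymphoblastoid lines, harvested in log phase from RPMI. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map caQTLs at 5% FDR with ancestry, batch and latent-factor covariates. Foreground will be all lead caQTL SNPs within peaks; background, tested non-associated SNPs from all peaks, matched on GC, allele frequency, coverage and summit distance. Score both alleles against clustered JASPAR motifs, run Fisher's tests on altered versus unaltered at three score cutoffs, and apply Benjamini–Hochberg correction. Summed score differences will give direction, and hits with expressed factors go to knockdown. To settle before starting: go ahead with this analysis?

One way this could mislead is if an allele changed read alignment and so mimicked a change in accessibility. WASP addresses that directly. The mapping also assumes essentially diploid genomes with reliable genotypes, which lymphoblastoid lines generally provide. They do vary in Epstein–Barr virus load and growth state, but log-phase harvesting and latent factors should absorb much of that, and the remainder is unlikely to track individual local genotypes. Viral activation of factors such as NF-κB will shape the hits, but your question is about this panel.

The background deserves a closer look. Detectable caQTLs favour common variants near the summits of well-covered peaks, where motifs also concentrate, so an unmatched comparison could produce enrichment by itself. You match on those features, and matching GC and coverage should also reduce promoter versus enhancer imbalance. Some motifs could still mark the kind of peak that responds to variation, although scoring allelic changes at the SNP makes this less troublesome than counting motifs across whole peaks. Linkage means some lead SNPs will be bystanders, and some background SNPs will have undetected effects, but both mainly dilute enrichment.

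Motif scoring brings arbitrary thresholds and near-identical matrices among related factors. Your three cutoffs show threshold sensitivity, clustering reduces redundancy, and Benjamini–Hochberg generally tolerates the resulting positive correlation. Summed score differences, taken in the usual way between the more and less accessible alleles, give a reasonable net direction. A factor with opposing effects at different sites could cancel in that sum, but would still be eligible in the Fisher's test. A motif cannot identify which family member binds, which is what your expression filter and knockdowns go on to examine.

I would go ahead as planned. I am fairly confident that the remaining risks, chiefly missed weak motifs and ambiguity within families, are acceptable for nominating candidates.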